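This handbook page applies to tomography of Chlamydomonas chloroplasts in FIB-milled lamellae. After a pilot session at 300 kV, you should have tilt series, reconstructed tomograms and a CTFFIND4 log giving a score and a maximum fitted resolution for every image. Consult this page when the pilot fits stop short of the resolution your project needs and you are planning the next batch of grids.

Try thinner lamellae, and keep the exposure as it is. Between about 1 and 9 e⁻/Å² per image, extra dose raises the CTF score but barely extends the fit in untilted images. Fitted resolution follows local thickness, probably because a thick slab spans many defocus values and blurs the outer Thon rings.

1. Find each series' image at zero tilt relative to the lamella, because tilting lengthens the path through the cell.
2. Log score and fitted resolution separately, since one can improve without the other.
3. Measure thickness in each tomogram, as it varies across a lamella.
4. Plot fitted resolution against thickness to find the thickness that meets your needs.
5. Mill to that value or select thinner chloroplast regions. About 180 nm is a starting ceiling for averaging, though it is no proven CTF cutoff.
6. Confirm that the new areas are thinner and fit further, because the relationship is correlational. Compare exposures only at matched thickness.

Dose may still matter at high tilt, below 1 e⁻/Å² or in thin purified samples.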